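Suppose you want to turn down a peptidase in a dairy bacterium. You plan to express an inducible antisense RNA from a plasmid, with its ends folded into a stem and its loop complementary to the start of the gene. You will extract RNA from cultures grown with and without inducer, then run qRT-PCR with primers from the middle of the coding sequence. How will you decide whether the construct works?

Before you look at a Ct, ask which part of the message it counts. In Staphylococcus epidermidis, this kind of antisense against yycF can lower the binding-site signal about a hundredfold while signals farther along hardly shift. Your dairy organism might do the same, leaving those mid-gene primers blind to a working construct.

Why not put both primers in the covered region? They would amplify the antisense and its plasmid. Put one inside and the other entirely beyond it, where the construct has no matching site. For each amplicon, subtract reference Ct from target Ct, then subtract the uninduced difference from the induced one. That is ΔΔCt, and the signal remaining is 2^(−ΔΔCt).

Laboratories get differing results, so compare the two positions yourself. Run both on an equal blend of induced and uninduced RNA as well, combined before reverse transcription. A blend far below the linear average of its ingredients reveals assay interference. In that event, or if neither position drops, measure peptidase activity.

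For this project, make the boundary-crossing pair your main assay and report the mid-gene pair beside it.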